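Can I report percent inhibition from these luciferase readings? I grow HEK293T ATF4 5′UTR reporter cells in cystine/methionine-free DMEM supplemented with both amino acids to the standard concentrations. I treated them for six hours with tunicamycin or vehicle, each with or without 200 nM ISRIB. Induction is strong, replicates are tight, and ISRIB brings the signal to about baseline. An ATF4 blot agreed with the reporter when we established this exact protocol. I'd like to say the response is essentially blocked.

Yes, you can. The reporter can overstate ISRIB's effect when cells are starved of cysteine and methionine. There it is weakly induced and may return to baseline while endogenous ATF4 is only partly reduced. Your medium has both amino acids restored, so your cells are fed and the stress is ER stress from tunicamycin. The two readouts agree under that stress, and you have already confirmed this with your own protocol.

Go ahead with the ordinary analysis.

1. Subtract the plate background and apply your usual well-to-well normalization. Average the technical replicates within each independent experiment.

2. Call the vehicle-only mean U, the tunicamycin mean S, and the tunicamycin plus ISRIB mean I. Keep the ISRIB-only wells as a separate group so readers can see any effect on basal signal.

3. Record the fold induction, S/U. The next calculation needs S − U to be comfortably larger than replicate noise, which your strong induction and tight replicates provide.

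4. Calculate percent inhibition as 100 × (S − I)/(S − U). Zero means no effect, and 100 means a return to the unstressed level. A value slightly over 100 just means that the treated wells read a little below the vehicle wells, so leave it uncapped.

5. Do this for each independent experiment, then report the mean and spread. Plot all four groups alongside that summary.

6. State the cell line, medium, drug concentrations and six-hour exposure. Label the percentage as inhibition of reporter induction, and cite your existing blot as support that the protein behaves the same way.

It is reasonable to write that ISRIB essentially blocked the tunicamycin-induced response. You don't need another round of validation for this experiment.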